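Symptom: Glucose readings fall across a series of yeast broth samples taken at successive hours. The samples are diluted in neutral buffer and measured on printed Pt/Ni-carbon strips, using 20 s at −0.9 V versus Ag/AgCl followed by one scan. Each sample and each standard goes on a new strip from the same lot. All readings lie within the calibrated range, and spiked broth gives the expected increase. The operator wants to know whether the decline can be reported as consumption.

Blaming electrode fouling here would throw out a real consumption curve. Readings do drift low when one Pt/Ni electrode is scanned repeatedly, probably because gluconate stays on the oxidized nickel. That calls for about 60 s at −0.2 V between scans, since the −0.9 V pulse alone does not prevent it. In this series, however, every strip is new and scanned once, so no product can pass from one reading to the next. Add no cleaning step. Convert the signals with the lot's calibration, multiply by the dilution factor, and report the decline as consumption.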